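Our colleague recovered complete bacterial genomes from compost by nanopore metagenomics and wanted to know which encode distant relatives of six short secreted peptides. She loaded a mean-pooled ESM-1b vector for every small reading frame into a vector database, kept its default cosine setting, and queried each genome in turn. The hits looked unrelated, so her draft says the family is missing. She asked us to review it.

Translating an entire genome yields tens of thousands of irrelevant frames, whichever sequencer read it. In that crowd, cosine can miss a true relative with every query, so the draft's conclusion is premature. She should rebuild the index from unnormalized vectors and rank by smallest Euclidean distance, √Σ(qᵢ − xᵢ)², or Manhattan distance. Normalizing on import would simply restore her original ranking. Because labs report mixed outcomes, she should also confirm that her six peptides find each other within the top five against a full genome, ignoring self-matches, before claiming absence.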